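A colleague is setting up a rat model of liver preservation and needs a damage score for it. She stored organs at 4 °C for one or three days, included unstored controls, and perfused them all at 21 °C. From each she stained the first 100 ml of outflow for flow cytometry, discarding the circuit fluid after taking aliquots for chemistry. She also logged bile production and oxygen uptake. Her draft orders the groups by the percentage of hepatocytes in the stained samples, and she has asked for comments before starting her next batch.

Sampling the first outflow is the natural choice, since it ought to contain whatever storage dislodged, but it can put the groups in the wrong order. Badly injured livers shed most of their intact hepatocytes later in perfusion. At the outset their hepatocyte percentage can be around an eighth of that from moderately injured organs, so her draft risks presenting three days of storage as gentler than one. Whether the missing cells have lysed or simply remain attached is unresolved.

The essential change is to score the fluid she has been discarding. In the next batch, she should divert the opening 100 ml and then recirculate about 400 ml for three hours, with identical timing and pressure limits across livers. At the end she should mix that perfusate and collect it before adding fresh solution. A closing flush is a weaker substitute, because the groups lie closer together in it.

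Within an hour of collection, she should pellet the cells at 200 g and stain them. After gating whole nucleated cells, she should count ASGR1-positive, CD45-negative, SE1-negative events as presumed hepatocytes. The score is 100 × hepatocytes / all nucleated cells. Absolute numbers belong in the same table, since injured livers release fewer leukocytes and fewer cells overall.

Her existing chemistry is still useful. Sparse hepatocytes in an early sample, together with high aspartate aminotransferase (AST) and potassium, should make her suspect severe damage. The new score should increase with AST and decrease with bile production and oxygen uptake.

Support for this approach is still thin, so I would have her stain the initial, recirculated and final fractions in a pilot and confirm which orders all three groups properly. She can then compare groups, but should not call any single liver viable on this basis.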